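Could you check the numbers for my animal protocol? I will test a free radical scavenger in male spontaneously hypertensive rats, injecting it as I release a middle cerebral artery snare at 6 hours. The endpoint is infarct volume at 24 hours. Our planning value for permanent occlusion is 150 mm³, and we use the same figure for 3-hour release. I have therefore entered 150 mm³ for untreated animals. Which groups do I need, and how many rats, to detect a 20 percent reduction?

Enter about 225 mm³, or 1.5 times your permanent value. Reaching the permanent volume by 3 hours means reopening no longer helps. By 6 hours it can do harm, taking the infarct beyond what a closed artery would produce.

Use three groups: permanent occlusion, vehicle with 6-hour release, and scavenger with 6-hour release. Test efficacy between the last two. A true 20 percent reduction would leave 180 mm³, which would look harmful beside 150.

Your target difference is 45 mm³. With a starting SD of 45 mm³, 16 × (SD / difference)² + 1 gives 17 rats per group before exclusions, for 80 percent power at two-sided 5 percent significance.

Pilot the two control groups first and revise those numbers, since the multiplier rests on limited evidence and results elsewhere are mixed. If the controls match, verify that the arteries reopened.

Throughout, confirm reflow visually, keep anesthesia and feeding alike, and test glucose before release. Measure infarcts indirectly 24 hours after onset and report swelling separately. This endpoint cannot establish long-term tissue loss.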